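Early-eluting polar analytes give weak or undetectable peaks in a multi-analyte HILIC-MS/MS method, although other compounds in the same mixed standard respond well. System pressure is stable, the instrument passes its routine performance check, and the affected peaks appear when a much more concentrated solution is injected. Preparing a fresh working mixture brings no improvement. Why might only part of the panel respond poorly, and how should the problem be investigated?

The likeliest explanation is that the affected compounds ionize poorly under the conditions in which they elute. Early HILIC peaks reach the source in acetonitrile-rich eluent, and shared source settings may suit only the later compounds. Small polar molecules can form solvent clusters or other adducts, or fragment before mass selection, leaving little of the intended precursor. A routine performance check would miss this.

Next most likely is ion suppression near the void from contaminants or coeluting components of the mixture. A third possibility is an overly aqueous injection solvent, which spreads or splits early peaks until they disappear into the noise. Remaking the same mixture would fix neither.

Start with the concentrated injection. Confirm that the peaks fall within their acquisition windows, with adequate dwell times and 12 to 15 points across each. If they are distorted, inject 1 to 2 µL in a diluent matching the starting mobile phase. Then inject one affected analyte alone and in the mixture at equal concentration. A better response alone points to suppression by another component.

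If it is weak in both, tee it into the LC flow at the method flow rate and its elution composition, and acquire full scans. Look for fragments and for ions 17, 22 or 41 mass units above the protonated molecule, indicating ammonium, sodium or acetonitrile adducts. Clusters call for more heat or declustering voltage, whereas fragments call for gentler settings. Optimize gas flows, spray voltage and probe position too, and try negative mode for acids and sugars. Finally, inject a blank during post-column infusion. A dip at the relevant retention time reveals background suppression.

On an unheated probe, more nebulizing gas and faster LC flow can push some amines almost entirely into the acetonitrile adduct, so watch both ions while tuning. If it dominates despite strong drying, try it as the precursor, with a fragment beyond simple solvent loss and a labeled standard's matching adduct. Check accuracy and precision in matrix, or lower both flows if you keep the protonated molecule.

For suppression, increase retention to at least twice the void time with more initial acetonitrile or another stationary phase, keeping buffer around 5 to 10 mM. If optimal source settings conflict across the panel, use time segments or two injections. Compounds that remain weak may need APCI, derivatization or a mixed-mode method.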